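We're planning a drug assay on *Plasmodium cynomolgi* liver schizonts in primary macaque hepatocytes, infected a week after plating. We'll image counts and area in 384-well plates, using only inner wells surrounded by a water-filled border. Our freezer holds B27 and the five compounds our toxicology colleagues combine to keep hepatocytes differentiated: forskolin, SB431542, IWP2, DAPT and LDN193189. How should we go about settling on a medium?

Evaporation is the standard worry in long 384-well cultures, but your border largely takes care of it.

I'd think harder about inheriting a recipe whose success was judged on the host alone. An organism living inside a cell may need things that differentiation markers never report. Nor can you vouch for a recipe by going down its ingredient list, because altering several pathways together can produce a state that none of the single treatments does.

Your colleagues' formula is such a recipe. With *P. falciparum* in human hepatocytes, it gives no gain over B27 medium and probably fewer, smaller schizonts, although IWP2, SB431542 and DAPT are each beneficial alone. The explanation is unknown, and with a different host and parasite this is only grounds for suspicion. If it carries over, your untreated controls would be weak, leaving little room to detect inhibition.

Let the parasite pick the additives, one at a time. Set up serum-free Williams' E plus B27 as the base, then separate arms with 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, treating those human-cell doses as starting points. Include the full cocktail as another arm. Feed daily from the day after plating and continue after inoculation, with one donor and sporozoite batch per comparison. Score schizont number and area separately, and count host nuclei to catch cell loss. Adopt a mixture only if it beats both the base and its best single ingredient across at least three independent experiments.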